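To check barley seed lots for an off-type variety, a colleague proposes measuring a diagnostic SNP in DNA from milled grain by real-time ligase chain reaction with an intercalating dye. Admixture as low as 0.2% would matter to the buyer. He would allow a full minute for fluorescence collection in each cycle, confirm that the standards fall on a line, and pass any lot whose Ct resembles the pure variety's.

A lot passed this way might contain off-type grain masked by the pure variety's background signal. Lengthening the read hold by just ten seconds raises wild-type background in the sheep PRNP V136 ligase assay, leaving its detection and quantification limits about threefold poorer even though efficiency is preserved. Tidy standards therefore offer no protection. The effect is unconfirmed in barley, but he gives up little by guarding against it. Before passing any lots, he should cut that minute to the shortest reliable collection time and determine his limits there.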